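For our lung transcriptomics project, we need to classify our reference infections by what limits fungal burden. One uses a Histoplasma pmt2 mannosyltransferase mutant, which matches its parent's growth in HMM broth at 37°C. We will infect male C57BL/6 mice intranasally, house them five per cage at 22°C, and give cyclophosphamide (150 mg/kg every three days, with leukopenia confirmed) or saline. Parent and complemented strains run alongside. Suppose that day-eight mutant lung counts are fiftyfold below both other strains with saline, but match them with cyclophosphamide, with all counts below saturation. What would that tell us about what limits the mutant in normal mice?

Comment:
Our first inclination would be to say that leukocytes kill or restrain the mutant, since removing them erases a fiftyfold deficit. Complementation ties that deficit to pmt2, and counts below saturation mean the strains have not simply met at a ceiling. A direct drug effect on the fungus also seems a poor explanation, as an alkylating agent is unlikely to repair a mannosylation defect.

We are leaning on the broth result to exclude an intrinsic growth problem, though, and that assumes 37°C represents an infected mouse. Core temperature varies through the day and can rise with inflammation. Pmt2 mannosylates proteins that support the cell wall, and a weakened wall can be adequate at 37°C yet fail a degree or two higher. Cyclophosphamide could blunt the inflammatory response that raises temperature, or leave mice sick enough to cool. It might therefore rescue a heat-sensitive mutant without that mutant being unusually vulnerable to leukocyte attack.

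Could our housing rule this out? Mice at 22°C often become hypothermic during severe infection, so we cannot assume fever. But five to a cage can huddle and conserve heat, and we have no temperature measurements from either arm. Confirmed leukopenia doesn't help us choose, because both explanations predict rescue in leukopenic animals. The distinction matters for our purpose, since we could label this infection a reference for immune killing and then misread transcriptional patterns produced by thermal restriction.

We would conclude with reasonable confidence that a cyclophosphamide-sensitive host condition limits the mutant, and leave its mechanism unclassified, with heat a credible but unproven alternative to direct immune control. Before assigning a label, we will record core temperatures in both arms throughout infection, and compare all three strains in HMM across the measured range. If the mutant alone falters at temperatures reached by saline mice but grows at those of treated mice, temperature becomes our leading explanation. If it keeps pace throughout, we can reasonably classify it as limited by leukocytes.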